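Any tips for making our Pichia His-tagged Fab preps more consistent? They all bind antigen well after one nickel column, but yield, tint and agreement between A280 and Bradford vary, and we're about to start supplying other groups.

Variable carryover of culture pigment probably explains both the tint and the assay disagreement, because it absorbs at 280 nm. It clings to protein through salt and imidazole, so try washing the loaded nickel column with 20 column volumes of 1% LDAO detergent, then 30 without. Fabs may differ in tolerance, so check colour, recovery and binding on a portion first.

I would polish by cation exchange, starting with 20 mM acetate at pH 5 and a gradient to 0.5 M NaCl. CH1 affinity resin is a good alternative if colour or free light chain persists.

For steadier yields, start each run from a frozen cell bank and fix the induction density, pH, flask fill, methanol feed and harvest time. Try 25 °C for 48 to 72 h, using single lots of yeast extract and peptone.

Release each batch against a retained reference using reducing and nonreducing gels, SEC, a 250 to 500 nm scan and a binding titration, since simple positive binding can hide partly inactive material. Measure residual LDAO for detergent-sensitive uses.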